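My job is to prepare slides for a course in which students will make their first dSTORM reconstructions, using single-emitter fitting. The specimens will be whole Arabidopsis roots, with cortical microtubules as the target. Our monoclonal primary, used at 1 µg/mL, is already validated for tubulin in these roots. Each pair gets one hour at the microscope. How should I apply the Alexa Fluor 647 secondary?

Primary specificity would be most people's worry, but the validation covers it.

What needs thought is how much fluorophore a deep sample can carry when molecules must be seen individually. Labels never all go dark, so a large supply means merged flashes against a bright backdrop.

These roots have dense arrays, and walls that force the illumination deeper. A reassuringly bright slide could give the students only fog, and they'd blame their own technique.

The customary 1-10 µg/mL of secondary can be enough to prevent reconstruction in whole roots. Since reports conflict, I'll rehearse beforehand, with one slide at 2 µg/mL and others at 0.02, 0.04, 0.1 and 0.4, all with the same primary dose. I expect 0.04-0.1 to do best, but I'll calculate precision, background included, for each. The class gets the most precise preparation in which a filament can still be followed without breaks.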